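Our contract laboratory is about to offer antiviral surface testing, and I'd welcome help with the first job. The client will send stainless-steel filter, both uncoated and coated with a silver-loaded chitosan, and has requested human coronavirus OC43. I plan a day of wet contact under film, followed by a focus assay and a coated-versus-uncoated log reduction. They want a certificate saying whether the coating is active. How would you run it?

The most useful thing you can add is inert plastic, incubated for the same time. Uncoated steel filter lowers recoverable OC43 by around 4.5 log over a wet day, while plastic costs less than 1 log. My money is on the steel inactivating it, with gradual sticking in the mesh as the outside chance. Against that reference, a score of zero cannot justify the word "inactive".

1. Prepare triplicate 5 × 5 cm coated and bare specimens, three sterile plastic Petri dishes, and extra bare specimens.

2. Apply 400 µL of virus at 10⁸ focus-forming units/mL to each, and cover with 4 × 4 cm film.

3. Recover virus from the extra bare specimens at once. Hold the rest for 24 hours at 25 °C and above 90% humidity, then recover and titrate.

4. Using mean log₁₀ titres per cm², calculate decay as immediate minus plastic, the steel's effect as plastic minus bare, and the standard reduction as bare minus coated.

5. Calculate plastic minus coated for the whole article, and mark it as a departure from the standard. I suspect the coating has wet activity that the steel conceals, but this number won't isolate it. A coated filter can outperform plastic and still trail bare steel.

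6. If bare lands far below plastic, my first try would be drying. Leave 75 µL of the same stock on 2.5 × 2.5 cm squares in a safety cabinet for 3 hours at room temperature, then recover with four 500 µL washes of medium. Coatings of this kind beat steel by about 2 log that way. The steel may well do nothing during drying, so include plastic and check that they agree. A win here establishes no wet benefit.

Put both references on the certificate if they diverge, and certify a coating benefit only for exposures where it beats the bare filter.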